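A detection channel adds up whatever falls within it, regardless of origin. In frozen leaves, light from photosystem II trails across photosystem I's band and exaggerates the apparent energy flow between them. Researchers scan wavelengths to find where the intrusion is smallest, then estimate what remains.

In fecal NMR, a broad signal, probably from large molecules, lies beneath narrow metabolite peaks and inflates their areas. Ultrafiltration removes it before measurement. Both remedies exploit some property in which target and intruder differ.

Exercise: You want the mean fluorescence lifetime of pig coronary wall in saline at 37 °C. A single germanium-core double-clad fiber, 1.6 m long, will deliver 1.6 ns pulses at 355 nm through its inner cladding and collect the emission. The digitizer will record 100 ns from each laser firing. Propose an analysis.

Solution: Two illuminated materials feed one detector, so an average over everything will misrepresent the target. Tissue is the target and fiber the intruder, whose earlier light would make the lifetime too short. As in leaves, wavelength can't fully separate them, and unlike the NMR background, the source has to stay.

The useful property is arrival time. A cladding-launched fiber fluoresces chiefly at its launch end, while tissue emission is delayed by 2nL/c, with n the group index and L the length: about 16 ns here. Gate from the valley between them through five to seven lifetimes, checking that saline alone is flat there. Remove the constant baseline, then subtract a dye-calibrated instrument delay from the gated centroid.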